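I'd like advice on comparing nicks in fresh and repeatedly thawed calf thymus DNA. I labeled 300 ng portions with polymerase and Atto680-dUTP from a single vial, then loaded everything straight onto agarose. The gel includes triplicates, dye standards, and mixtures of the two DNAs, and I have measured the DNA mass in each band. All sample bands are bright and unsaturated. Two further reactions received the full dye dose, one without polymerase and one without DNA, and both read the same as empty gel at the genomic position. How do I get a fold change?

You can use the scan you have. Direct loading causes trouble when a dye-dUTP stock contains fluorescent impurities that run alongside genomic DNA, as some Atto680-dUTP batches do. Those reactions need a P30 gel-filtration spin column first. Your two controls, however, contained the same stock at full strength, went onto the gel unpurified, and left nothing at the genomic position. This vial contributes no meaningful background there, so proceed with ordinary band quantification.

1. Draw equal-sized boxes around the genomic bands and at the same height in the control lanes. Keep the free nucleotide outside them, and handle local gel background identically throughout.

2. Plot the intensity of your standards against their dye amounts and fit a line. Confirm that your samples fall within its linear range.

3. For each replicate, work out (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band). This gives dye per microgram and corrects for uneven loading. The subtraction will change almost nothing in your case.

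4. Plot the values for your mixtures against the proportion of thawed DNA, checking that total mass was constant. A straight line shows that labeling tracks the amount of damage across this range. If it bends, limit your quantitative claims to the straight portion.

5. Divide the mean for thawed DNA by the mean for fresh DNA. Show the individual replicates and give an uncertainty that reflects the spread in both groups.

6. Describe the answer as a relative change in nick labeling. Polymerase can insert several dyes at one nick, so an absolute count would require a standard of known nick density.

When you start another dye batch, run those two controls again, since this result applies to the batch you tested.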